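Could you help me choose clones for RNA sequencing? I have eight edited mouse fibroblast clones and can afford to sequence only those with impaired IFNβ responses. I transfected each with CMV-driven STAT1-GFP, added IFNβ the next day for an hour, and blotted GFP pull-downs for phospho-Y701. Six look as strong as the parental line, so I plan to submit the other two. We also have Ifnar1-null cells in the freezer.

A band in these pull-downs arises whenever any kinase phosphorylates STAT1-GFP, whether or not the receptor was involved. Transient overexpression can itself produce that phosphorylation, and the beads recover it along with the tag. Your six strong clones could therefore include defective ones. This behavior is thinly documented and varies between labs for unknown reasons, so test it before discarding anything.

1. Thaw the Ifnar1-null cells and plate them beside the parent and all eight clones, without transfection.
2. Collect each with and without IFNβ, and blot lysates for endogenous phospho-Y701 and total STAT1.
3. Calculate phospho/total, then treated/untreated. If resting signal is undetectable, compare the treated ratios.
4. Sequence the clones that repeatedly fall below the parent, together with the parent itself.

To learn whether your first screen was usable, transfect parental and null cells with GFP alone or graded amounts of STAT1-GFP, with and without IFNβ. Do not count on empty null lanes. Signal that persists there and grows with STAT1 dose suggests overexpression, whereas control-plasmid background confined to the parent suggests secreted interferon.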